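Nanovials are built to tell us which cells secrete antibody: each tiny cup holds a cell and catches its output. During loading, though, antibody wanders through the shared liquid into other cups, and idle cells get the credit.

Likewise, mCherry is used to show which root cells run a promoter. Even when it is targeted to an internal compartment, some stays free and crosses into neighbours, widening the apparent domain. A product that keeps signalling away from its source exaggerates that source's extent.

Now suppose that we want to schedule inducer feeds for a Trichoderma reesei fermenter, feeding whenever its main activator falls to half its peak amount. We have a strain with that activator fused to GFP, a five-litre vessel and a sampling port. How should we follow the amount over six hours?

You may be tempted to watch the nuclei. But GFP is our wandering antibody, or our loose mCherry, with the exaggeration now in time. It can outlast the degraded activator and apparently stays in this fungus's nuclei. Steady brightness against dark cytoplasm could make us feed too late.

So we need to separate the molecules by size. In a pilot run, image and freeze samples together every half hour. Extract cold with protease inhibitors, then use an anti-GFP Western blot to resolve full-length fusion from free GFP, at about 27 kDa. Set the feeding interval by when the loading-normalized full-length band halves.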